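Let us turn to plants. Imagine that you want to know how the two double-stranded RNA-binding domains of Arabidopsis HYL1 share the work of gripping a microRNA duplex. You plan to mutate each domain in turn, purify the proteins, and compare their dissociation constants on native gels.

First, put mutant and wild-type complexes through gel filtration at several protein concentrations, holding RNA constant. Why bother? In purified human TRBP, lysine-to-alanine changes in either binding domain loosen the grip on siRNA, yet give one slower band whose complex swells as you add protein. Counting bands cannot count proteins. HYL1 may behave differently, so begin with 330, 650 and 1,300 nM protein and watch the peaks. If stoichiometries match, compare binding energies. If the mutant complex is larger or grows, report size and apparent Kd, and assign the domain no share.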